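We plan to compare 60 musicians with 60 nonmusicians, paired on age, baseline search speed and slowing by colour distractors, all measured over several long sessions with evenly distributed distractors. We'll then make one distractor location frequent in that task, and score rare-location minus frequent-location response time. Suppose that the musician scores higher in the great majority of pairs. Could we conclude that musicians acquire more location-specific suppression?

Most readers would worry that slower responders produce larger differences, but your pairs share a baseline speed.

A subtler risk is that a group can lead on a derived score by having more raw material, much as a tumour spheroid gives more total lysosomal dye signal simply by containing more living tissue. For suppression, the raw material is capture. That is why correlations normally need adjustment using distractor-absent trials, along with a reliability check without bivariate outliers.

To explain your result, though, capture would have to be greater in the musicians. Slowing by distractors is capture, and you will have measured it carefully and matched it. Nor could a few extreme people produce an advantage in most pairs. Use the ordinary paired comparison and conclude that these musicians acquire more suppression, whether or not music is the cause.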